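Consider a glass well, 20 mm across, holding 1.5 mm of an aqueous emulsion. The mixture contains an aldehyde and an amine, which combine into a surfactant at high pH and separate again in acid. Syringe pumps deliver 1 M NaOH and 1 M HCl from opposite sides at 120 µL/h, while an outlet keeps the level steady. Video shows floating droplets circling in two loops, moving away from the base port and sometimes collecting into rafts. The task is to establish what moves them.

Flow away from a surfactant source suggests Marangoni driving, but molar feeds can produce such loops with no surfactant forming. Circulation and clustering therefore need separate explanations.

Begin with rough speeds for depth h, width L, viscosity μ and feed rate Q. Pumping gives Q/(hL), here about 1 µm/s. Buoyancy gives Δρgh³/(48μL), approaching 1 mm/s for the undiluted feeds. Surface tension gives Δγh/(4μL), an upper bound if Δγ comes from separately measured solutions.

The decisive step is to omit the aldehyde, then the amine, keeping both feeds, the depth and the rate unchanged. In every run, map velocities by particle image velocimetry, averaged over about two minutes, and separately record where rafts form and disperse. Whatever survives both omissions does not require the product. If loops persist and rafts vanish, credit the surfactant with clustering, and compare speeds to see whether it also adds to the flow.

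Buoyancy remains a hypothesis, since neutralisation heat, salt gradients and any emulsifier are still present. Test it by matching feed and bath densities with an additive of little surface activity, which should weaken buoyant circulation.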